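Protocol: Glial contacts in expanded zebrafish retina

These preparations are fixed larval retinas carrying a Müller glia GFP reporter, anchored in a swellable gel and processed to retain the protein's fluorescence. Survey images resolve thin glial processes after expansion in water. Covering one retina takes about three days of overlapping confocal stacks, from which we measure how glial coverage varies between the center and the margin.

1. Expand the gel in water containing 1% (w/w) EDTP, also called Quadrol, to brighten and partly protect GFP. Otherwise, bleaching and room-temperature fading can mimic reduced coverage in later stacks, even under gentle illumination.
2. Maintain 1% in the imaging water, because plain water washes it out.
3. Measure the expansion factor in this solution, since additives can affect swelling.
4. Try spare gels first, including a pH-matched control without EDTP, because multiday evidence is limited.
5. Use low exposure and reacquire the earliest stack last to reveal any remaining loss.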